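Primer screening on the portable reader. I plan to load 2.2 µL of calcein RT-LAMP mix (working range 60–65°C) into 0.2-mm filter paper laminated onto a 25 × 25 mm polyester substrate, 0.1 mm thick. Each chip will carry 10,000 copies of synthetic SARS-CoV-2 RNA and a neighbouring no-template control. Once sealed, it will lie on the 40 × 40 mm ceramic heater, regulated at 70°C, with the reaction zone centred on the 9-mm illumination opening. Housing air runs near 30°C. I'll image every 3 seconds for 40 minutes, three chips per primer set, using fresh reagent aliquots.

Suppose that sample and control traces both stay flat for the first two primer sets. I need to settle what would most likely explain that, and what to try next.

Let's start with what brightens calcein: amplification makes pyrophosphate, which strips away the quenching manganese. Flat traces mean either no amplification or amplification we can't see. Poor primers would do that, but so would a cold reaction, and the blank would look identical.

Now we draw the chip from the side. The reaction sits over a hole, so heat must travel 4.5 mm inward through thin plastic while both faces lose heat to air. With conductivity near 0.2 W/m·K and ordinary convection, the temperature excess decays over roughly 1–2 mm. Allowing for warm air in the opening, we get a rough centre temperature of 35–50°C, far below the working range.

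Could paper background hide a positive? It can reduce contrast, but erasing the rise entirely is less likely than this large thermal shortfall.

So we most likely have an underheated reaction, and shouldn't reject either primer set. Let's put a fine thermocouple in a wet, sealed dummy chip over the opening, then switch to a transparent heat spreader, such as 1-mm quartz or sapphire, and adjust until the paper reads 63–65°C. We can then rescreen alongside tube reactions at 63°C, loading some finished positive mix onto a chip to confirm the reader sees it.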